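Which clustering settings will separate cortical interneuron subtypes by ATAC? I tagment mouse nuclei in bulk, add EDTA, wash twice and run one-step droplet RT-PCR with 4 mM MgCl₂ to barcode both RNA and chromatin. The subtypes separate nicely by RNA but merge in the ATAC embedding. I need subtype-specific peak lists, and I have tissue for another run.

Best answer: Check your fraction of reads in peaks (FRiP) first. At 4 mM magnesium, Tn5 and adapters that survive washing apparently generate background that clustering settings cannot undo.

Rerun at 4 mM, adding two things before encapsulation: decoy duplex your primers cannot amplify (1 µM final) to occupy Tn5, and a 3′-blocked oligo complementary to its adapter (0.5 µM final) to prevent stray priming. Evidence across tissues is limited, so include additive-free 2 and 4 mM controls. At matched depth, aim for the former's FRiP and the latter's RNA yield, then recluster.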